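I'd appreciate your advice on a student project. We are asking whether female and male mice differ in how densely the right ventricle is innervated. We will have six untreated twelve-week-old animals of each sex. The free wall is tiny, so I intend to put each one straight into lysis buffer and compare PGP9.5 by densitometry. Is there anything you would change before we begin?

Please keep those walls intact for sectioning. PGP9.5 (UCHL1) is not confined to cardiac nerves. Myocytes raise it after infarction and already hold the bulk of it in untreated mice, so a sex difference on your blot could be entirely muscular. Their precise share is uncertain, but co-staining will show you the muscle signal in your own animals.

Fix the walls and stain comparable levels for PGP9.5, troponin T and tyrosine hydroxylase. Have your student trace only fibers running outside myocytes, calculate traced area over myocardial area for each mouse, and check that tyrosine hydroxylase supports the result.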